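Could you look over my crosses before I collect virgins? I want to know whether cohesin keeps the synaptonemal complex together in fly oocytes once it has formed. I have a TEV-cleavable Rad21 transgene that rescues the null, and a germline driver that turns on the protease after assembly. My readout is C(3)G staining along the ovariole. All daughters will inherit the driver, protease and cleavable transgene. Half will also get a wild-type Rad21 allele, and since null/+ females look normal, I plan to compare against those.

An oocyte builds its chromosomes from whichever Rad21 is available, so your comparison females will incorporate cleavable subunits and then lose them. A null/+ female keeps everything she builds with. Despite the wild-type allele, expect your induced heterozygotes to show about half the full phenotype. Using them as the baseline would hide that much of your effect.

Here is how I would proceed.

1. Keep cleavable Rad21 as the only source in the main experimental group.
2. Change the negative control, which matters most. Make the protease transgene heterozygous in the parent, or run a parallel cross, to get females of each Rad21 genotype in which nothing is cut.
3. Score the induced heterozygotes as a partial-loss group.
4. Express TEV in females with only wild-type Rad21 to test toxicity, and examine uninduced null/+ females to test dosage.
5. Confirm that the complex assembles normally and that the uninduced, toxicity and dosage controls agree.
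6. Stage egg chambers by their size in equatorial sections. Record when C(3)G becomes nucleoplasmic with only dots left on chromatin. Centromeric patches persist, so do not wait for those to vanish.
7. Score about 30 ovarioles per genotype, because shifts can be under one stage. Compare each induced group with its own uninduced control by a Mann-Whitney test.
8. Repeat with a second cleavage position and with deGradFP against GFP-tagged Rad21. If heterozygotes are also affected after degradation, poisonous cleavage fragments are an unlikely explanation.

The evidence for this comes from one transgenically expressed protein in one tissue, and other labs' results are mixed. Your stocks may behave differently, so use the comparison between induced and uninduced heterozygotes to see how much protection the wild-type allele really gives.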